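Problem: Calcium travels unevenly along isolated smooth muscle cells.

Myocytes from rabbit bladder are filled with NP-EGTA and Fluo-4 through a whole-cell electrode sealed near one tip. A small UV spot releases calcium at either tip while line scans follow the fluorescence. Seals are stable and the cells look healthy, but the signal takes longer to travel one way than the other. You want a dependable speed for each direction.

The electrode is still attached during the flash. It removes native buffers and keeps delivering unphotolyzed NP-EGTA, a chelator that probably soaks up approaching calcium. This can slow the spread severalfold and create a directional bias, a cost that known concentrations cannot justify.

Load NP-EGTA AM and Fluo-4 AM from the bath, rinse, and flash unpatched myocytes. Take each speed from the slope of distance against half-rise time, comparing similarly sized responses within one loading batch. The evidence comes from hair cells and is limited, so check whether your asymmetry survives without the electrode.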